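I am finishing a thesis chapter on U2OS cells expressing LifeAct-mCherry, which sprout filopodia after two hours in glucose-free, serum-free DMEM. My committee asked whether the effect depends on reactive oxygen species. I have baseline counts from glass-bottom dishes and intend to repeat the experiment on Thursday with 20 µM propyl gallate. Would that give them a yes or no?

The oxidant behind these filopodia appears to be extracellular H₂O₂, and some antioxidants make more of it. Propyl gallate probably does so by mimicking superoxide dismutase, so expect your counts to rise even though the response depends on oxidants.

Make Thursday's main comparison starvation with and without 60 µg/mL catalase, ideally alongside heat-inactivated enzyme. In parallel, incubate cells in complete medium for two hours with and without 0.2 mM H₂O₂. If you keep propyl gallate, apply it to fed, starved and catalase-treated starved cells, with equal ethanol in the controls.

Record length separately from number. From each independent repeat's mean counts, report the fraction inhibited as (starved − starved with catalase) / (starved − fed).

You can tell your committee that H₂O₂ mediation is supported if removing peroxide suppresses filopodia and supplying it induces them. A propyl gallate increase that vanishes with catalase adds weight. A negative catalase result leaves intracellular oxidants untested, because the enzyme stays outside. The dismutase explanation is unproven and the evidence limited, so measure the increase in your own cells.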